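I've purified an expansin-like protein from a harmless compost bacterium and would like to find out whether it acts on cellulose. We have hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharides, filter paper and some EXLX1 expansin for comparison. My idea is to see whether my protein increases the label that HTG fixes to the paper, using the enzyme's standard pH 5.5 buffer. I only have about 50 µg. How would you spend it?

Spend the first portion on finding the pH that best separates reactions with your protein from those without. EXLX1 barely stimulates HTG at the enzyme's optimum of 5.5, so your design could make both the candidate and the positive control look inactive. EXLX1 has its greatest effect at 4.5 and a moderate one at 6 and 6.8. This is known only for that pair in vitro, and your protein may differ.

Set up buffer, EXLX1 and candidate in triplicate at all four pH values. At 600 ng per 30 µl reaction, that takes about 7 µg of your stock. Subtract blanks made with inactive HTG, then calculate counts with protein / counts with buffer. Continue at whichever pH reliably gives your protein the highest ratio with a signal well above background.

Put 0.33 mg/ml bovine serum albumin in everything, as an unrelated protein might otherwise help simply by keeping HTG off the paper. Use the remainder for a dose series, a challenge with extra albumin, which EXLX1's effect survives, and controls without HTG or with soluble xyloglucan replacing paper.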